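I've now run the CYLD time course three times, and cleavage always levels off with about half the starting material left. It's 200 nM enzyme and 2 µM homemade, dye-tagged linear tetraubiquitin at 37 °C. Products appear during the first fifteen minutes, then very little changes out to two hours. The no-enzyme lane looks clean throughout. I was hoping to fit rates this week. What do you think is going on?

My best bet is that about half your homemade substrate is resistant to cleavage, although CYLD dying at 37 °C could look the same. Split a reaction at the plateau, add fresh enzyme to one half and fresh substrate to the other, and follow both for thirty minutes.

1. If fresh substrate is cut but extra enzyme does nothing, the leftover chains are resistant. Dye may be blocking binding surfaces, or some chains may be misfolded or aggregated. Compare with unlabeled tetramer by Coomassie. If that digests fully, relabel at below one dye per chain or at a single terminal site. If it also stalls, repurify by gel filtration or remake it without harsh heat or acid steps.
2. If extra enzyme restarts cleavage and fresh substrate is untouched, CYLD is probably losing activity. Confirm by preincubating it alone for twenty minutes at 37 °C. Use 5 mM fresh DTT and 0.1 mg/mL BSA, and drop to 25 °C.
3. If CYLD survives preincubation but fresh substrate is cut poorly, test product inhibition by adding 4 µM ubiquitin at the start. This is less likely at your concentrations, and early rates minimize it.

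You can still get rates this week by sampling densely over the first five minutes. If the dye is responsible, use unlabeled chains with SYPRO Ruby, since fitting this batch to a floating plateau gives only an apparent rate.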